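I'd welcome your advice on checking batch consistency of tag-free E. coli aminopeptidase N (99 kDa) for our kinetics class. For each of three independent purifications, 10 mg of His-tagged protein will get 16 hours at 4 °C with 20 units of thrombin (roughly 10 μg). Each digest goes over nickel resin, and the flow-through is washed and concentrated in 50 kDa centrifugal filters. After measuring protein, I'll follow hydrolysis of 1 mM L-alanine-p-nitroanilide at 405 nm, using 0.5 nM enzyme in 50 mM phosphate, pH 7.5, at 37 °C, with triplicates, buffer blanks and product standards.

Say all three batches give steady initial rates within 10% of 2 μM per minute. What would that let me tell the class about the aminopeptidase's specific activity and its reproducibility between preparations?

I'll start with what travels along with the enzyme. Untagged thrombin passes through nickel resin, and although it is only about 37 kDa, I wouldn't trust a 50 kDa filter to clear it. Could it make colour? Even complete carryover gives just 0.1% by mass, or roughly 1.4 pM in the assay. To supply a tenth of your rate, it would need about 2,400 turnovers per second. Thrombin cleaves mainly after arginine within peptides and is poorly suited to a lone alanine with a free amino group, so I can dismiss that.

Next I wonder about the catalytic zinc, since resin can shed nickel and phosphate can bind free metal. But this zinc is tightly held, no soluble strong chelator is listed, and washing dilutes nickel, imidazole and any glycerol from the membrane. Protein lost on the resin or filter doesn't matter because you measure it afterwards. Adsorption after dilution to 0.5 nM could lower the apparent activity, though steady, matching rates argue against progressive or erratic losses. Fresh dilutions in low-binding tubes should suffice.

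For the arithmetic, 0.5 nM of a 99 kDa protein is about 0.05 mg per litre, and that litre makes 2 μmol of product per minute.

I'd tell the class that the specific activity is about 40 μmol per minute per milligram, or roughly 67 turnovers per second, and that three independent preparations reproduce it to within about 10%. This applies at 1 mM substrate, pH 7.5 and 37 °C; calling it kcat would require showing saturation.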